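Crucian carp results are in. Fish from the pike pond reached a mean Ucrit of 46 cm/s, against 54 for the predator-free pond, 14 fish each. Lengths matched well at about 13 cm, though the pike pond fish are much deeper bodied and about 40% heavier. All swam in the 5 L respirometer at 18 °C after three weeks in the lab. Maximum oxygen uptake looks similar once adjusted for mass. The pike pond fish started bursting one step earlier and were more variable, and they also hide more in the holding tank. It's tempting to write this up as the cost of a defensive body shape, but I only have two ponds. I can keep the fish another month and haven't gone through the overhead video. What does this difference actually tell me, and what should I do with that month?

It tells you that these two populations perform differently in this tunnel, but not yet that body shape is responsible. My first suspect is fit, since a 5 L tunnel is typically only about 7.5 cm square. Deeper fish have less room and accelerate the water around them more, so earlier bursting with similar maximum oxygen uptake fits either a tunnel effect or real extra drag. Confinement can also add variability, though the hiding suggests that some timid fish quit early.

I'd spend the month like this:

1. Start by calculating each fish's blockage, π × depth × width / 4 divided by the section's area. These fish probably exceed the conventional 10%, and Ucrit can be depressed even below that. Apply individual solid blocking corrections, but they recover only part of the loss, so a remaining gap could still be the tunnel.
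2. Go through the video this week, scoring wall contact, tail beats, burst onset and behaviour at failure. Bursts cut short by walls or grids suggest confinement, as does tail sweep levelling off while frequency climbs, even with the tail clear of the walls. Stopping without much struggle suggests motivation. For reluctant fish, use shading and overnight settling, applied to both groups.
3. In weeks two and three, reswim both groups in the 5 L and a borrowed larger flume, in balanced order with at least three days' rest. Aim for at least four body lengths of section and near 2% blockage for your deepest fish. The safe limit for crucians is uncertain, so treat 5% as a precautionary ceiling. This is the most useful test, because a gap that disappears with space implicates the tunnel. If you can't borrow one, repeat in the 5 L and compare corrected burst onset speeds, stating that shape and confinement remain confounded.
4. Use the remaining time to compare oxygen uptake at matched, corrected, steady speeds, starting with your existing traces. A drag cost should appear as a steeper rise with speed, though a tight fit could mimic it. Also check whether relative depth predicts performance within each pond, ideally in the larger flume, and photograph every fish before they go.

Even if the gap survives, one pond of each type can't separate predation from food, density or ancestry. Write it up as a population difference consistent with a cost of shape. Attributing it to pike needs more ponds, or fish from one stock reared with and without pike cues in replicate tanks.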